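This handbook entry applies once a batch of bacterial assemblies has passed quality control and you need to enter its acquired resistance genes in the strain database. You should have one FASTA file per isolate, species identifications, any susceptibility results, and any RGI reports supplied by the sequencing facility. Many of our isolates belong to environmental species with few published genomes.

1. **Run `rgi main` with `--include_loose`, replacing default reports.** Tight bitscore cutoffs can hide complete, 99%-identical genes as Loose, making carriers look negative.
2. **Filter protein homolog hits in every category.** Require at least 80% identity, 80–120% of reference length and alignment across most of the reference, because most Loose hits are distant matches. Do not substitute `--include_nudge`, which ignores length.
3. **Sort by identity and look for a gap.** Our thresholds are unvalidated, so review intermediate hits and scores just under `Pass_Bitscore`.
4. **Run ResFinder on everything, keeping imperfect matches.** It does not depend on CARD's cutoffs.
5. **Enter intact genes that both tools support.** Align disputed genes directly, since either tool can err. Adjacent mobility genes and unusual GC content suggest acquisition.
6. **Compare with susceptibility results.** Unexplained resistance warrants searching annotations and accessory genes. Log candidates separately, and analyze point mutations on their own.
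7. **Record negatives as "not detected", with versions and thresholds.** Cutoffs change and the miss rate is unknown, so include a known variant carrier when available.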